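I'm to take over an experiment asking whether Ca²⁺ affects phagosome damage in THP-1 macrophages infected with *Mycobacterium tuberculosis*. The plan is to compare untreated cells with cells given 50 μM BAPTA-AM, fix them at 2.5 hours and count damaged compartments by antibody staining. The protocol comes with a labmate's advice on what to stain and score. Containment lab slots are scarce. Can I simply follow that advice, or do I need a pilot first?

The advice is to stain galectin-3 and galectin-8 together and judge damage by galectin-3. Yes, I can follow it without a pilot, because it is established for my cells, pathogen and dose. Under these conditions, BAPTA-AM stops galectin-8 from reaching phagosomes that are still damaged, while galectin-3 keeps labelling them. Counting galectin-8 alone would have me announcing protection that doesn't exist.

I need to count every galectin-3-positive compartment, with or without galectin-8. That goes for the untreated wells too, since switching markers between arms would spoil the comparison.

What can I claim from those counts? Galectin-3 overlooks some damaged phagosomes, so they won't be a complete tally. I should also expect its labelling to rise in chelated THP-1 cells. How closely that follows the amount of damage is unsettled, so I can say that damage persists, but I won't call it extra leakage.

I'll book the full experiment, put both antibodies on every coverslip, score damage from galectin-3 and present galectin-8 on its own as a Ca²⁺-dependent response.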